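Acid hydrolysis is supposed to tell us which sugars a cellulose powder contains. According to my reading, coarse grades can remain partly solid after the standard hour, probably because acid seeps in slowly. They then seem poorer in glucose than they are.

Catheter pieces implanted in rodents can mislead too. An effective antibiotic may leave the bacteria inside untouched, probably because host tissue stops up the tube. Both measurements seem to describe the target when they may describe the route to it.

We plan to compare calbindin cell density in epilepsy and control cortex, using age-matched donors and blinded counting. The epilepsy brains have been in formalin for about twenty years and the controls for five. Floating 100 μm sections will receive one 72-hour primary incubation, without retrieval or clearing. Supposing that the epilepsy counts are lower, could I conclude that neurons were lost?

I would be comparing samples that may admit a reagent unequally. Antibody is my acid or antibiotic, and deep neurons are the grain's core or the sheltered bacteria. One incubation can undercount calbindin cells in either group, probably through limited diffusion or depletion. If longer fixation worsens this, as I suspect, storage could masquerade as disease.

So I could not yet claim loss. Milling or splitting would spoil my counting volume, but further antibody often fills in superficial labeling. I will reduce autofluorescence with 18–24 hours of ultraviolet light, then give both groups three 72-hour rounds of fresh primary at 1:200 and 4 °C, and two 2-hour rounds of secondary. I will compare densities only after confocal depth profiles show even labeling in both groups.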